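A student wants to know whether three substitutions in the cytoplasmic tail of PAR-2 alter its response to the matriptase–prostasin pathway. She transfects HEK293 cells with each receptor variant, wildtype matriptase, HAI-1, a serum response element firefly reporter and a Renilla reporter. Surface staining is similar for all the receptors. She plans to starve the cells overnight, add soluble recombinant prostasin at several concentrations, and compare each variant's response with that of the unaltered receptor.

The choice of stimulus depends on which matriptase the cells express. Soluble prostasin can give a false negative when matriptase is locked in its zymogen form by an activation-site mutation such as R614Q. Such mutants should be tested with coexpressed, active, membrane-anchored prostasin. Here the substitutions are all in the receptor, and every test well contains wildtype matriptase, which responds to the soluble protein. The student should proceed as planned and benefit from its control of dose and timing.

She should give every receptor the same dilution series for the same length of time, holding the matriptase and HAI-1 plasmid amounts constant. A fixed amount of HAI-1 matters because this inhibitor limits constitutive signaling. Each receptor also needs buffer-only wells to establish its baseline, and wells without matriptase to reveal any effect of prostasin alone.

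For each well, she divides firefly activity by Renilla activity. She then divides that ratio by the no-matriptase ratio for the same receptor and dose. A reproducibly lower curve, given similar surface staining, indicates that the substitution weakens signaling to this reporter.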